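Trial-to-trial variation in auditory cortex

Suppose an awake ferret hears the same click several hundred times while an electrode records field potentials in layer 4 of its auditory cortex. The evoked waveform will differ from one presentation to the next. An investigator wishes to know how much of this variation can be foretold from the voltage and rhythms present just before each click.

A quick estimate using the traditional 1–5 Hz to 1–50 Hz power ratio risks making the responses look too random. It does so in awake mouse barrel cortex, where tuning the numerator raises held-out variance explained by about half. Whether ferret auditory cortex behaves likewise is unsettled.

The investigator should therefore pair baseline-corrected prestimulus voltage with each of three numerators: 1–5 Hz, 1–27 Hz, and a band whose upper edge is cross-validated between 5 and 40 Hz per recording. All three are scored on the same withheld 30% of trials, and the simplest that matches the top score is adopted.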